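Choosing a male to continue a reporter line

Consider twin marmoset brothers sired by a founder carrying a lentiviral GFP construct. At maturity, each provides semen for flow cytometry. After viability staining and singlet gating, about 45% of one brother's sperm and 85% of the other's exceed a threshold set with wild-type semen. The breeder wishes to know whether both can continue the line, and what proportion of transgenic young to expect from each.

Most workers would call both brothers carriers and favour the higher score. Neither conclusion follows. Sperm tend to brighten as a whole population, so the score reflects how far one peak has crossed the threshold. More seriously, a carrier's non-transgenic twin can give a substantial score. This finding rests on very little evidence and provides no diagnostic cutoff, so each brother needs a DNA test.

Prenatal exchange of blood stem cells makes blood and untreated skin unsuitable. Instead, culture skin fibroblasts, freeze and thaw them, and allow at least five further days of growth. Loss of SRY from parallel cultures of females born with males shows that depletion has worked. Perform transgene PCR on these fibroblasts and on sperm, including a host gene and reference positives and negatives. Purify the sperm and repeat if results are weak or disagree.

A brother negative in both should not be expected to transmit. One positive in both is suitable, with predicted transmission of 1 − 0.5^n for n unlinked, hemizygous insertions, giving 50% for one and 75% for two.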